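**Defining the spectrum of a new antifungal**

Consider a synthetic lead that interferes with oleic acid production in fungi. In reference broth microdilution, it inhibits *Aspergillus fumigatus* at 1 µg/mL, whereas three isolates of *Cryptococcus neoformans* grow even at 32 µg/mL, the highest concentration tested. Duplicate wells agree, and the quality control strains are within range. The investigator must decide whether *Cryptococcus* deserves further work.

Most investigators would repeat the assay, but repetition preserves its weakness, which is incubation in air. At the 5% CO2 found in tissue, cryptococcal membranes change, and an apparently inactive lipid synthesis inhibitor may work.

Instead, seed two buffered plates from one suspension. Hold both at 35°C for 72 hours, giving only one 5% CO2, and read complete inhibition against each plate's drug-free wells. Retain the species if potency in CO2 nears that against *Aspergillus*, and deprioritize it if neither plate shows inhibition. Because supporting evidence covers few compounds, test each lead individually.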